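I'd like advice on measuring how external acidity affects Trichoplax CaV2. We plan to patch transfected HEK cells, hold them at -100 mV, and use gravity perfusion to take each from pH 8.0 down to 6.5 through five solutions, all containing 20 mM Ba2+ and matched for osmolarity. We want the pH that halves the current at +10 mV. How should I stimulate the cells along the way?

A one-way titration on a single sample ties each condition to a place in the queue. Should the readout weaken simply from being taken again and again, the last conditions will seem the most inhibitory. That is particularly easy to miss when inhibition is what you expect.

Your most acidic solutions come after the most depolarizations. Current lost through pulsing would be added to the real effect of protons, placing half-inhibition at too high a pH and exaggerating the channel's sensitivity.

Trichoplax CaV2 is known to lose Ba2+ current in this way, although the reason hasn't been found. Even a 60 s pause at -100 mV is insufficient, whereas a short, deep hyperpolarization before each pulse stops the loss. Make every sweep a brief baseline at -100 mV, then 50 ms at -200 mV, then an immediate 200 ms step to +10 mV. Repeat every 30 s, checking that the seal tolerates it. Establish constant peaks at pH 8.0, keep the prepulse in every solution, and finish back at pH 8.0 to see whether the starting amplitude returns.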